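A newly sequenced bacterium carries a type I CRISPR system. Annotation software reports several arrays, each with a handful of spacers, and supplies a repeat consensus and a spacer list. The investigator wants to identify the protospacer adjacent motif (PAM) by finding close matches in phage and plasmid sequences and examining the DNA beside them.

Before searching, compare the spacers with one another and give any shared terminal block back to the repeat. The reason lies in how the list is made.

Software estimates the repeat and calls everything between copies a spacer. Outer copies are often degenerate, and with few intact copies they can probably shorten the consensus. If it loses k bases, every spacer gains those same k bases.

These bases never came from the invader, so each matches a true target only a quarter of the time. They therefore add about 0.75k mismatches, and eight would add six, failing a strict filter. At the 5′ end, they also occupy the PAM's position and push the extracted flank k bases upstream. A wider flank only reaches farther away.

Because the added bases are shared, they can be detected. Orient distinct spacers from one repeat family using a characterized relative. Stack them by each end and calculate, per column, the commonest base's count divided by the number of spacers. Several consecutive terminal values near one mark the block, which stops where conservation collapses. Reassign it, confirm that the internal repeats agree, and then search.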